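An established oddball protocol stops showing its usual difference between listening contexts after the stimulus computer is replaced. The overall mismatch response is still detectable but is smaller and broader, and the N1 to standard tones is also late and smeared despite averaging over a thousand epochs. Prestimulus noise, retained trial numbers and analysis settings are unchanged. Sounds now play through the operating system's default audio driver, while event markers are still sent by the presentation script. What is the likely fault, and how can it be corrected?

The likely fault is variable sound latency from the default audio driver. Markers no longer track sound onset, so the delay makes responses late, while jitter smears them and obscures the context difference.

1. Confirm it by recording the audio output alongside markers for a few hundred tones. The lag's standard deviation should be around 1 ms or less.
2. Switch to ASIO or exclusive WASAPI on Windows, disable audio enhancements, and preload and schedule sounds. Remeasure and subtract any constant delay.
3. If jitter persists, trigger from the audio signal itself using an onset detector.

Existing sessions can be realigned if audio was recorded. Otherwise, subtracting the mean delay corrects latency but leaves the smearing, so analyse them separately and consider repeating them.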